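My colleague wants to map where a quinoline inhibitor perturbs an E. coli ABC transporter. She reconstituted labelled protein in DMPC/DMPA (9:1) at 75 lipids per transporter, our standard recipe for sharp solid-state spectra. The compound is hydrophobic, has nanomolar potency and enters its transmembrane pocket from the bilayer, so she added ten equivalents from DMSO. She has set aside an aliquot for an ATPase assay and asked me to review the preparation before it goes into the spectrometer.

I expect that aliquot to be about as active as its DMSO control. DMPC/DMPA can keep a transporter working while masking inhibition by this kind of compound, perhaps because the drug enters that bilayer poorly. It may take around 300 equivalents to do what ten would do in native-like lipids. That estimate is thinly supported, so she should check it before using spectrometer time.

She should reconstitute in both DMPC/DMPA and POPE/POPG (4:1), each at 75 lipids per protein, and titrate from one to at least 300 equivalents. Every point needs the same hour of preincubation at room temperature, and each series needs its own solvent control.

Simply topping up the present sample is a poor remedy. The maximum membrane mole fraction is drug/(drug + lipid), which at 300 equivalents is 300/375, or 80%. Aggregation or bilayer disruption could then pass for inhibition.

If POPE/POPG permits inhibition at a low dose, she should use that ratio, confirm basal activity and the spectral fingerprint, and record a fresh drug-free reference. Otherwise, lipid-induced shifts could be mistaken for binding.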